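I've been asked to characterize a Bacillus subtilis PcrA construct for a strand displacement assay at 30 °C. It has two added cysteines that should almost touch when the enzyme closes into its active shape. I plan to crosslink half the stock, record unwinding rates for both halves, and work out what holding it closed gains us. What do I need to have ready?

Above all, I need a control that is really unlocked. In Geobacillus stearothermophilus PcrA, N187C and L409C spontaneously form a disulfide that holds the enzyme active. Mine is a different protein, but that is reason enough to treat the untreated half as partly locked while I check. Otherwise I could compare two locked samples and decide that locking does little.

I can't count on ordinary reducing buffer. The Geobacillus mutant still drives amplification near 65 °C in 10 mM dithiothreitol (DTT), and inhibiting it takes over roughly 50 mM. That threshold may not transfer to my assay, so I need a range.

I'll make the reference by reducing the protein, removing the reductant and adding bismaleimide immediately. Then I'll run both halves at one limiting concentration in 0, 10, 50 and 100 mM fresh DTT, which breaks disulfides but leaves the chemical bridge. A single-cysteine variant is worth trying should no dose separate them.

I'll take my rates at the dose that suppresses the untreated half most while sparing the reference, and keep it in both reactions throughout.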